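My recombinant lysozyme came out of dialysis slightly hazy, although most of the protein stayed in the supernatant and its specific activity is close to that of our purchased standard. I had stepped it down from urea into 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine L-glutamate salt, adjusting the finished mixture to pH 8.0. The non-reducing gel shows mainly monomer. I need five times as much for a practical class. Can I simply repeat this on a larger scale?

A quick diagnosis would blame the haze on your final pH adjustment, and would send you after the wrong cause. That suspicion belongs to buffers made with arginine free base, which climb to about pH 10–10.5 in dilute phosphate. Acidifying those can take away alkalinity that may have been keeping the protein soluble. In your salt, glutamic acid already balances the arginine, so the buffer never had that alkalinity to lose.

Go ahead with the same recipe. Dissolve all the components, cool the solution and set it to pH 8.0. Keep the staged dilution, and hold the protein at its previous concentration, no higher than 0.5 mg/mL. Use more bags of the same width and five times the bath volume, so that urea leaves at a similar rate. Dialyse overnight in the cold and give it another 6–12 hours in fresh buffer.

A little precipitate is common in refolding. Spin it out, repeat the activity assay and gel, and try a sample in the class buffer before exchanging everything.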